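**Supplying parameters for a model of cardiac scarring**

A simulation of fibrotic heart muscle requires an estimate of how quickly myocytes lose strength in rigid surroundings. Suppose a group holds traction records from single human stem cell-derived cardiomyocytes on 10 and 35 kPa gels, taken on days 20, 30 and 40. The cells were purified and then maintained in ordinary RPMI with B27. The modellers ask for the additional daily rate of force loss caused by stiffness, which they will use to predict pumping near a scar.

A force trajectory reflects the culture medium as well as the substrate. Ordinary RPMI contains glucose, which gives isolated cardiomyocytes an early advantage in size and force but can hasten later weakening and death, above all on stiff gels. Fitting the existing records could therefore build a feeding effect into the stiffness parameter. Subtracting the soft gel rate will not remove it, because the penalty differs between gels.

Obtain the parameter from cells that never go back to glucose:

1. Begin about four days of purification near day 12, using glucose-free RPMI 1640 plus glutamine, B27 containing insulin, and 4 mM sodium DL-lactate.
2. Transfer cells to gels near day 17 in that medium with 5 µM Y-27632 and 5% KnockOut Serum Replacement. Remove these two supplements 24 hours later.
3. Renew the lactate medium at two-day intervals through day 40. Maintain sister cultures in glucose at each stiffness.
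4. Enrol the desired final number divided by the expected retained fraction. Allow roughly threefold on soft gels, and establish the larger allowance for stiff gels in a preliminary run.
5. Image saved positions on days 20, 30 and 40 under 1 Hz pacing, flagging cells that beat ahead of it.
6. Express each force as a ratio to the same cell's day 20 force. Take geometric means, which suit roughly lognormal data.
7. With G as the geometric mean ratio at day 40, calculate the average daily loss rate as k = −ln(G)/20. Subtract the soft rate from the stiff rate within each medium, and supply retention figures, since these rates describe survivors only.

If the stiffness term shrinks in lactate, the original decline cannot be assigned to stiffness alone. The sister cultures are an essential local check, because the case for lactate rests on one healthy line and findings vary among laboratories.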